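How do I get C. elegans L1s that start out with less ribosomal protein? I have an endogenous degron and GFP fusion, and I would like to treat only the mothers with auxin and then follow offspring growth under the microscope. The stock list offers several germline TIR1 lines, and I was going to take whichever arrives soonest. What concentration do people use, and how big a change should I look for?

Which line you order matters more than the concentration. Get sun-1p::TIR1, which is expressed in early embryos as well as the germline. A gld-1p line may give you perfectly normal hatchlings even on 1 mM auxin, for reasons still unclear. Start with 250 µM IAA for 24 hours from L4 at 25°C. Look for only 10-15% less background-subtracted GFP per body area than in untreated hatchlings of that strain. That is enough to slow growth for the first several hours, until levels rebound during L1. This is established only for RPS-26, so verify your protein.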